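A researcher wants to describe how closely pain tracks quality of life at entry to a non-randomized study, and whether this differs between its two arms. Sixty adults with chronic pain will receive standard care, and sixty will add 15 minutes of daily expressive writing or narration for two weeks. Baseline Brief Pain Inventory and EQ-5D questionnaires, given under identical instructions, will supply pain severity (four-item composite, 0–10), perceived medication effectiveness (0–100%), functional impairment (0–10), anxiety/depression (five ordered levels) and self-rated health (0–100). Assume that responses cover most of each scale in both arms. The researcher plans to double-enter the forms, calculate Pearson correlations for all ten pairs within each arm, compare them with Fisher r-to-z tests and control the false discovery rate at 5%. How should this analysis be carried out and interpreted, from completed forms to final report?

We start with the forms: reconcile both entries against the originals, check ranges, average the four severity items and apply a prespecified missing-item rule. We record scale directions, since higher self-rated health and medication effectiveness are good, while higher scores elsewhere are bad. Anyone taking no medication has a missing effectiveness score, rather than zero. Then we tabulate distributions and plot each pair by arm.

Could bounded, coarse scores manufacture a difference? Five categories weaken a correlation modestly, roughly 5–10% when reasonably populated, but should do so similarly in both arms. To create a convincing gap, we would need something like heavy floor effects or severe range restriction in one arm. Identical instructions and broad coverage in both make that unlikely. Spearman correlations and bootstrap intervals are adequate sensitivity checks, especially for anxiety/depression.

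Next we calculate the ten correlations per arm, transform each with z = atanh(r), and divide each between-arm difference by √(1/57 + 1/57), about 0.187, adjusting for missing pairs. We apply Benjamini–Hochberg at 5% to the ten two-sided comparison p-values.

How much could we detect? A difference of about 0.37 in z reaches unadjusted significance, corresponding to correlations of roughly 0.30 versus 0.59. A lone discovery after correction needs about 0.53. Moderate differences will therefore often go undetected.

We can proceed as planned, reporting sample sizes, each correlation and each difference with 95% intervals, and raw and adjusted p-values. Pain severity against self-rated health most directly answers the question. We would expect that correlation to be negative, pain against impairment to be positive, and probably no arm differences to survive correction. That would not establish equivalence. Any difference that does survive describes the groups at entry, possibly reflecting selection, and cannot be an effect of writing or narration that has yet to begin.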